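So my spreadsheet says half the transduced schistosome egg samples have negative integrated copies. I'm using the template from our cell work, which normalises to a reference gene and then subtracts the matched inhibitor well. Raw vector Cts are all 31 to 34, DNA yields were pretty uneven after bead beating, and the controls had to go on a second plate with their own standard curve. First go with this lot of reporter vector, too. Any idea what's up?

Most likely you're subtracting one near-background number from another. At Cts of 31 to 34, getting half negative is what you'd expect if samples and controls barely differ. I'd check these in order:

1. Low, uneven input makes the ratios noisy, and a low-yield control can produce a huge subtraction. Plot unsubtracted values against reference Ct to see whether poor preps explain the negatives. Test a 1:5 dilution for inhibition too, which should delay the reference by about 2.3 cycles.

2. You may be subtracting real signal. Antiretrovirals can leave provirus signal undiminished in schistosomula, and eggs may or may not behave alike. Drop that subtraction, and compare both groups with eggs given a matched dose of heat-inactivated vector (65°C for two hours).

3. Separate curves can introduce an offset bigger than your signal. Compare the standards' Cts between plates, then rerun matched pairs together in triplicate, with equal DNA measured by Qubit, ideally 20 to 50 ng.

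4. The new lot may be weak or carry plasmid. Titre it on cells beside an old lot, and assay the egg DNA for plasmid backbone. If that's positive, nuclease-treat the vector and wash the eggs more thoroughly.

Start with the single-plate rerun, including unexposed eggs and water, and report both groups without subtraction. If they overlap with unexposed eggs, call it not detected above background, and repeat with more eggs and freshly titred vector. Also, primers within the vector count unintegrated DNA too, so you'll need anchored PCR or junction sequencing to call those copies integrated.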